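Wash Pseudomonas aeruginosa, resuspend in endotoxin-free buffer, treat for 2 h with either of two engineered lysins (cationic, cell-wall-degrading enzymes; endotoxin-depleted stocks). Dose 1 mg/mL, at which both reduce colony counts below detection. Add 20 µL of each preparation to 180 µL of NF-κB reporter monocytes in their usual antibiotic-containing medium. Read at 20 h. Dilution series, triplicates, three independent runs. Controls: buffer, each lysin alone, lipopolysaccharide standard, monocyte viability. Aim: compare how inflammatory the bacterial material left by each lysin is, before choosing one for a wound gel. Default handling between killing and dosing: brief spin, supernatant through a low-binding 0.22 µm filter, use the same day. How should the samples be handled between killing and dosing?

The handling needs to preserve what each lysin would leave in a wound, which includes dead cells and large fragments as well as soluble material. A spin and a 0.22 µm filter keep only the soluble molecules and smallest particles. That would be a fair sample if both lysins left the same share of their inflammatory material in that fraction, but equal killing does not establish this. One might shatter cells while the other leaves them dead but largely intact. Being cationic, they may also clump lipopolysaccharide and membrane fragments to different degrees, and a low-binding filter will still remove clumps. A lysin could therefore look less inflammatory simply because you discarded more of its debris, and none of your controls would reveal it.

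The main reason to filter would be to stop survivors growing during the 20 hours. Both treatments already bring counts below detection, and the medium contains antibiotics, so there is little to gain. Some risk remains because lysin carried onto count plates can hide survivors, and routine culture antibiotics do not reliably stop Pseudomonas. However, you can check for outgrowth without removing anything from the samples.

Leaving the debris in could saturate the reporter or harm the monocytes, but your dilution series and viability control would show that. Residual lysin, at up to 100 µg/mL in the well, could stimulate the cells directly, which the lysin-only controls cover. It could also bind lipopolysaccharide and dampen the signal, but lysin will be present in the wound too, so that belongs in this comparison. The remaining practical difficulty is that particles settle, and a clumpier preparation could be underdosed if pipetted from the top.

I would therefore skip both the spin and the filter, and dose the whole treated suspensions on the same day, matched by starting bacterial input. Resuspend them immediately before every dilution and transfer, and plate a sample from the top-dose wells at 20 hours to check for outgrowth.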